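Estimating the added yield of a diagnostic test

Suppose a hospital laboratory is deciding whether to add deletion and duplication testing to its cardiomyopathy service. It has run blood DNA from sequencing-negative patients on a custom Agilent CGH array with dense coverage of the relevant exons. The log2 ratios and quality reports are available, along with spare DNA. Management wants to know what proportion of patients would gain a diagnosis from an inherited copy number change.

A yield estimate depends on which variants survive calling. The ADM-2 score is roughly the absolute mean log2 ratio multiplied by the square root of the probe count and divided by noise. Slight drift over fifty probes can thus outrank a real change over three. Since many real variants occupy only two to five probes, raising the threshold from 6 to 8 may remove half of them while barely improving precision. Individual probe amplitude discriminates better, because real single-copy changes approach +0.58 or −1 and shallow artifacts seldom do.

Proceed as follows, giving most care to steps 2 to 4.

1. Check the derivative log ratio spread. Aim for 0.2 or lower, and repeat arrays at 0.3 or higher.
2. Set ADM-2 to 6, with GC correction and centralization but no Fuzzy Zero. Collect intervals of at least two probes with an absolute mean exceeding 0.3.
3. Retain an interval when a third or more of its probes attain +0.5 for a gain or −0.8 for a loss. In a three-probe interval, two must qualify.
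4. Examine every profile, including target regions the software passed over. Grade candidates as likely, possible or unlikely against neighbouring probes and background noise, and obtain a second reader's review.
5. Verify reportable variants by an independent assay such as qPCR. Even persuasive calls can fail, particularly near centromeres.
6. Replicate some samples to estimate misses. One hybridization may overlook roughly a fifth to a half of calls.
7. Divide the number of patients with a confirmed, causative variant by the number tested, and present this as a probable underestimate.

The amplitude cutoffs rest on limited evidence. Before adopting them, tally the confirmed and refuted local calls retained under each candidate setting. Include small known variants, since large controls pass regardless. Relax the cutoffs if true ratios are compressed, and do not use them for mosaic or tumour material, where real shifts are shallow.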